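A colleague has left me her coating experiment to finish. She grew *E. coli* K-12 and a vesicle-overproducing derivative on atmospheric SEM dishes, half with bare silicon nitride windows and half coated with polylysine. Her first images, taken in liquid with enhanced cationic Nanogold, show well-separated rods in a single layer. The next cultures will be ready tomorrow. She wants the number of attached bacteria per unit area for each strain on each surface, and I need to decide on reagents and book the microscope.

The overproducer makes me pause, because gold labeling can give excellent pictures of bacteria while barely showing the vesicles around them. The likely reason is that so small a surface holds too little metal. If she wanted vesicle numbers, I would follow the gold with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead, and set aside two days.

But she has asked for attached bacteria. Whole cells take up plenty of label, as her images already show, and an unseen vesicle changes nothing in a count of rods. I'll keep her preparation.

First, I'll rinse every dish in the same gentle way, since uneven rinsing would look like a difference in attachment. In the fume hood, I'll fix for 30 minutes at room temperature with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse again.

Next comes positively charged 1.4 nm Nanogold, at 6 µM for 20 minutes. I'll give three distilled water washes of three minutes each, enhance for 10 minutes, and repeat the washes. Then I'll add about 10 mg/mL glucose to mop up radicals and image at 30 kV, at a magnification that takes in many cells while still separating neighbors.

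I'll pick field positions in advance and hide the dish labels while scoring. Cells crossing the top or left border will count, and those crossing the bottom or right will not. The density per 100 µm² is the cell count divided by the area surveyed in µm², multiplied by 100. Independent cultures will be my replicates.

The instrument sees only about 2–3 µm beyond the film, which comfortably includes a single layer of attached rods. Nothing needs an overnight incubation, so I can book the microscope for tomorrow afternoon.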